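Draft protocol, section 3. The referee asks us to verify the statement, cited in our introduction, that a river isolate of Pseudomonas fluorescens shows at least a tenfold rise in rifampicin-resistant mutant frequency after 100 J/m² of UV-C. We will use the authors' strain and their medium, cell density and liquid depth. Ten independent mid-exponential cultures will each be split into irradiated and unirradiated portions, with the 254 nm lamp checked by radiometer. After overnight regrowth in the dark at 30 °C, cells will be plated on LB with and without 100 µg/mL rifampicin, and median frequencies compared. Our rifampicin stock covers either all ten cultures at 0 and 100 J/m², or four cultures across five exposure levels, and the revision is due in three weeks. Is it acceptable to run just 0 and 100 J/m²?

The statement concerns one strain at one exposure, so I first ask whether extra doses would help test it. Mutant frequency can peak and then fall as killing increases, which would matter if I were choosing a dose or asking whether UV is mutagenic at all. Here the dose is specified, and a rise at some other exposure wouldn't verify the claim.

Could my 100 J/m² differ from theirs, leaving me with a convincing but false negative? Shielding and lamp output are the obvious causes, but the medium, density and depth are matched and the lamp is checked by radiometer. That already supplies the comparison I would otherwise want. Photoreactivation could erase lesions, but regrowth is in the dark. Plating too soon could hide new mutants, but overnight growth allows mutations to be fixed and resistance to be expressed. Killing won't inflate the frequency merely by shrinking the denominator, because both counts come from the same regrown population. Heavy killing could make that population a noisy sample, but this is part of the treatment being tested and argues for more cultures.

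Spontaneous jackpots point the same way. An early mutation can raise one culture's frequency enormously, and a median of four is much less stable than a median of ten. Splitting each culture also gives every irradiated portion a control with the same history, so pre-existing mutants are unlikely to be mistaken for induction. Five exposure levels would sacrifice that replication to draw a curve the referee hasn't requested.

I'm confident that running just 0 and 100 J/m² is acceptable and is the better use of the rifampicin, whichever way the result falls. I'd run all ten paired cultures as drafted and judge the ratio of medians, with its confidence interval, against the claimed tenfold rise.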